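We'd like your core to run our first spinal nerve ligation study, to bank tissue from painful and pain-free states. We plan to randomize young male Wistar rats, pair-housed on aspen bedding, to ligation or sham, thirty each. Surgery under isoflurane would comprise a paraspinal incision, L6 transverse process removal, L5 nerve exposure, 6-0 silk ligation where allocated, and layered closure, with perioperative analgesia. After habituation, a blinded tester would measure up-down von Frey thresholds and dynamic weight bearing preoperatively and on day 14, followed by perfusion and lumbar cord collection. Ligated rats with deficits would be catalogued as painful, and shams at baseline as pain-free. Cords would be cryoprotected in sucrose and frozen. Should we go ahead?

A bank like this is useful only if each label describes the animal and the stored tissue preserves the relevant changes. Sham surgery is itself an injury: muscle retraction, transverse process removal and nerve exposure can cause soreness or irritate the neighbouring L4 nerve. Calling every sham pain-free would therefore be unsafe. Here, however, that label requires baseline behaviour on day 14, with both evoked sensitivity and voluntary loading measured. Could a rat pass both tests and still have abnormal pain? Up-down testing samples forces near threshold and records only whether the paw withdraws, while weight bearing reflects ordinary loading. Neither measures how strongly the animal reacts to an already painful force. Two weeks after bone removal and nerve exposure, sensitization could persist as just such an exaggerated response. Cords from hyperalgesic shams would then be banked as pain-free, with no way to retest the animals. Evidence on sham recovery is mixed, so it should be checked in this cohort.

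Go ahead with two changes. Add age-matched naive rats, tested and banked on the same schedule, as the pain-free reference. Also grade responses in all groups, from none through withdrawal to licking or biting, preoperatively and on day 14, applying each filament five times and continuing well above threshold. Catalogue shams as surgical controls unless their operated-side change, compared with that of naive rats, rules out a meaningful excess.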